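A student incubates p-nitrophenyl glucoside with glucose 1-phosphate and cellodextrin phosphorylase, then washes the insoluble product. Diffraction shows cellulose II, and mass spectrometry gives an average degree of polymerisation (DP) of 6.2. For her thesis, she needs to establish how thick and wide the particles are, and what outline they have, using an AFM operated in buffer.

The chains stand roughly upright, so thickness ≈ 0.5 nm × DP, or 3.1 nm plus a little for the label. Width appears nowhere in this relation. A correct height therefore cannot validate an outline.

The outline comes from whatever the support retains, possibly rearranged, and from how well the tip follows it. Graphite seems suited to an aromatic label, but yields soft, badly tracked circles. Mica yields rigid sheets of similar height. It follows that she should use mica, although the evidence is mostly qualitative and she can check by imaging both.

She coats about 1 cm² of freshly cleaved, untreated mica with 60 µL of aqueous suspension at about 4 mg/mL. After 16 hours of room-temperature drying, she rinses with deionised water and gently removes droplets with carbon dioxide. Inside a set hydrophobic border, she adds about 220 µL of 50 mM sodium acetate, pH 5.0.

Tapping softly (about 0.25 N/m, 5 nm tip radius), she repeatedly profiles isolated sheets whose trace, retrace and rescans agree. Her dimensions describe mica-bound, dried and rehydrated material.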